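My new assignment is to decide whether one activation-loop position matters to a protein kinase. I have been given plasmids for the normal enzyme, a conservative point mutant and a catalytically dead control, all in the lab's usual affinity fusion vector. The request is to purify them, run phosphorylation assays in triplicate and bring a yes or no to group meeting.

A fusion partner can change a mutant's activity while leaving wild type looking normal. Triplicates would simply repeat that effect. So I will make the whole set with both GST and MBP, remove the tags from aliquots, and compare initial rates at matched molar concentrations. Within each format, I will subtract the dead control and express mutant activity as a fraction of wild type. A yes or no requires agreement across formats and independent preparations. Otherwise, my answer is “construct-dependent.” The precedent is slim, but this comparison will show whether it applies here.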